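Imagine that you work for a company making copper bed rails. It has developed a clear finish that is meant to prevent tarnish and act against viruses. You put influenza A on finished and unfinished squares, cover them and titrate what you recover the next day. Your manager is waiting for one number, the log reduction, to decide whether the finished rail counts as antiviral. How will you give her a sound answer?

Put the same inoculum on an inert surface for the same length of time. Use three or more sterile plastic dishes, with matching film and recovery, and wash some bare copper at time zero too.

Why bother? Copper itself inactivates influenza. The usual subtraction asks only whether your finish beats copper, and a useful finish could tie or lose.

Now take your mean log titres per square centimetre. Time zero minus plastic is natural decay. Plastic minus bare copper is the metal's activity. Plastic minus finished copper describes the whole article, including any exposed metal, and you must label it as outside ISO 21702. Bare minus finished is the standard figure. Give your manager all four, remembering that virus stuck to a surface also counts as lost.

If the copper is active, try drying 75 microlitres uncovered on each surface in the safety cabinet, for around three hours. You can credit the finish only if bare copper then tracks plastic. Copper may well fail that check, since the evidence for drying comes from steel. And if even plastic yields almost nothing, shorten the exposure.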